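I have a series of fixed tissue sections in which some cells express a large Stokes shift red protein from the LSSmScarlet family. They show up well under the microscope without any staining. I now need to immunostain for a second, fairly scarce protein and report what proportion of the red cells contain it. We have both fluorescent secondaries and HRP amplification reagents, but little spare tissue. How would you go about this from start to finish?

Most people would reach for tyramide amplification and soften its peroxidase block from 3% to 0.3% hydrogen peroxide. Unfortunately, either strength can abolish these reporters' fluorescence within 15 minutes at room temperature, even in variants that withstand acid and guanidinium. Total loss leaves nothing to count, while partial loss selects for bright cells. Build the protocol without that block.

1. Try a far-red fluorophore-conjugated secondary first. Give the sections three 5-minute PBS washes and an hour in 5% normal serum with 0.3% Triton X-100. Incubate with primary, wash, add the secondary and wash again. If the target is clear, go to step 5.
2. If you need amplification, pilot tyramide with the peroxide block omitted. Include a section given tyramide but no HRP conjugate, which shows whether endogenous peroxidase really interferes. Well-perfused tissue has much less background from blood.
3. Check the reporter after development too, since tyramide buffer typically contains about 0.0015–0.003% peroxide. Survival at that level is not established, so keep the reaction brief.
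4. If background forces you to block, give up on native fluorescence from that point onwards. Use an antibody validated against the reporter, from a different host species than your other primary. Alternatively, photograph the red cells beforehand and register those images to the stained ones.
5. Before committing the series, image the same cells before and after your entire chosen protocol at identical settings, with a buffer-only section in parallel. Calculate retention = (cell intensity after − background after) / (cell intensity before − background before). For a native readout, retention should be close to the buffer control, and the number of detectable cells, especially faint ones, should hold.

The evidence on peroxide sensitivity is limited and gives neither a safe dose nor the exact loss in fixed tissue. Assume the block is incompatible unless your own pilot shows otherwise.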